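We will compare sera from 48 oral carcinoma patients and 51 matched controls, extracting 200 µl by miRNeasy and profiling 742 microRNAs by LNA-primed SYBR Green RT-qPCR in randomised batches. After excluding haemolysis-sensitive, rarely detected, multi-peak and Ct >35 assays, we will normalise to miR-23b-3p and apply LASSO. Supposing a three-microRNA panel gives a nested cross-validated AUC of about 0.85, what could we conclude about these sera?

I first wonder whether selecting three microRNAs from hundreds, with only 99 people, could manufacture this result. It easily could in the training data, but nested cross-validation tests selection and tuning on held-out samples. The quality filters don't use diagnosis, so they should leak little. My rough 95% interval is 0.77 to 0.93, well clear of chance.

Next I consider the single normaliser. If miR-23b-3p itself differs between groups, every normalised value shifts. That could change which microRNA I credit with the difference, but the ratios would still distinguish the sera. Comparing it with the mean of well-detected assays would help before calling any one marker raised or lowered.

Could handling explain the separation? Randomised batches make a run effect unlikely, and removing haemolysis-sensitive assays addresses the most obvious serum artefact. Clotting time or storage would have to differ systematically between patients and controls to generate an AUC this high. Nothing given suggests that, although I'd confirm it from the collection records.

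I would conclude that these patient and control sera really differ in their relative microRNA profiles, and that a small panel normalised to miR-23b-3p separates them reasonably well. A randomly chosen patient would score above a randomly chosen control about 85% of the time. That estimate applies to the panel-building procedure in samples like these. Whether the signal comes from the tumour, is specific to oral carcinoma or works for screening would need further study, starting with the fixed panel in an independent cohort.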